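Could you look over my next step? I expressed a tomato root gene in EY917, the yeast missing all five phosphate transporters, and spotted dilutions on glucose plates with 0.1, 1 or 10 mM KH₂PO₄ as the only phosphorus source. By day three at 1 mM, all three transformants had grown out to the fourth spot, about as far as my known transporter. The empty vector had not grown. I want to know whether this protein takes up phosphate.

Score this as complementation and move on. Phosphate-only plates can miss a transporter too weak to feed the cell unaided, so a failed candidate deserves retesting with 1 mM glycerol-3-phosphate to sustain basal growth. Yours already rescues clearly on phosphate alone, which is the strongest plate result, so the supplement is unnecessary. Confirm that liquid growth and total phosphorus per dry mass exceed the empty-vector values in at least three biological replicates. Then measure radiolabeled phosphate uptake if you need direct proof.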